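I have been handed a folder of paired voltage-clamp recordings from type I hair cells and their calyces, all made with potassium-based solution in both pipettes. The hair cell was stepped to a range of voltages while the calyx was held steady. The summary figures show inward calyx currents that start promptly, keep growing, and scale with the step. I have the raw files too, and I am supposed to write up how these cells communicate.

My first thought is resistive coupling plus cleft K+ accumulation. But what if the hair cell seal had gone? Positive commands could push K+ from that pipette onto the calyx, giving me the same graded, two-component response. Glutamate blockers wouldn't distinguish the two.

So above all I need the presynaptic channel from those very sweeps, without leak subtraction. For each block I'll divide holding voltage by holding current. I want more than roughly 100 MΩ, whereas 10 MΩ is practically an open tip. I'll look for membrane capacity transients on ±10 mV steps around −100 mV, then for nonlinear activation and tails on larger steps. Missing transients and a straight, offset-corrected current-voltage line through the origin mean the cell was lost.

The calyx can back that up. Equal jumps at onset and offset point to ejected K+, as does a slow time constant within about 10% of its relaxation after its own +10 mV step.

I'll drop failed blocks and flag borderline ones, since partial failures may be subtle. Wherever the presynaptic trace is missing, I won't claim transmission.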